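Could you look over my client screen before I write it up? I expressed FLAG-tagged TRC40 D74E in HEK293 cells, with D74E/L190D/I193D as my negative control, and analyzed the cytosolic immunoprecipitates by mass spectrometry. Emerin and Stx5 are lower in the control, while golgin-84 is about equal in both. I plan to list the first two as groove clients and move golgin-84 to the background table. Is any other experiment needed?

Keep golgin-84. The aspartates change the groove's selectivity: ordinary clients drop, but golgins with a central transmembrane histidine can stay bound, possibly through the new negative patch. Check your other hits for that residue.

Then repeat the pull-down, adding empty vector and the opposite-charge mutant, D74E/L190K/I193K. Blot, divide client signal by bait signal, and compare each mutant with D74E. Retention with aspartates but loss with lysines, which you should expect for golgin-84, suggests charge-sensitive groove binding. Consider another binding mode only if a protein stays with both.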